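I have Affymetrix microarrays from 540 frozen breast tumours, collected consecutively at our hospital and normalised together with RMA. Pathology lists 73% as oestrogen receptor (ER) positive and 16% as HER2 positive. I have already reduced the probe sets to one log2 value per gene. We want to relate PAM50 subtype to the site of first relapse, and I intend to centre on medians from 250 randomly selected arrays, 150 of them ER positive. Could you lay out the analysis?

Use those medians for a provisional classification only. Many tumours fit two centroids about equally well, so the slightly different medians from another 250 arrays would relabel them. On arrays, this may affect as many as one tumour in ten, even with the ER proportion fixed.

1. Confirm that the collection covers the usual range of hormone receptor and HER2 status. Your figures look suitable, but a cohort lacking a major subtype should not supply its own reference.
2. Draw your 250 arrays and subtract their gene medians from all 540. Give each tumour the label of the centroid with the highest Spearman correlation.
3. Return to the uncentred RMA values, which are already log2. Compute each gene's mean within each provisional subtype, using all 540 tumours.
4. Set reference(g) = [mean(g,1) + … + mean(g,K)] / K, where g is the gene and K is the number of subtypes. Leave Normal-like out of this average if it is rare or disappears in some runs.
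5. Subtract this reference from the uncentred values and assign centroids afresh.
6. Repeat steps 2 to 5 from about ten different draws, and calculate the fraction of matching labels for each pair of runs. Standard errors of the medians cannot replace this check.
7. Mark tumours that still move or whose two best correlations are close.
8. Store the reference, and reuse it only on data quantified and normalised in the same way.

Steps 3 and 4 do the real work. Every tumour contributes, the draw acts only through the provisional labels, and equal weights keep your plentiful luminal tumours from dominating. Expect disagreement to drop to a few percent, although array evidence is thin and step 6 will give your own figure. Repeatable labels are not necessarily biologically correct, and they may not predict relapse any better.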